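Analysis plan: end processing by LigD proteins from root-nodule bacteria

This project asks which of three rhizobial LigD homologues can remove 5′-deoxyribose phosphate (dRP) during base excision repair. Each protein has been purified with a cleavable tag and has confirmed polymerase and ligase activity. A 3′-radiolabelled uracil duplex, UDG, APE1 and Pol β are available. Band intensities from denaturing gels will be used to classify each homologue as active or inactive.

Test every homologue on both gapped and filled DNA, and assign no negative result from an unfilled gap alone. The conventional reaction lacks metal and nucleotide, so the single-nucleotide gap made by UDG and APE1 persists. Pol β acts there, whereas *Bacillus subtilis* LigD needs it filled. That requirement rests on endpoint measurements of one protein and will not be assumed for these.

**Substrates.** The incised duplex will be assayed in 0.6 mM MnCl₂ without excess EDTA, under three conditions: no nucleotide, 10 µM templated dNTP and 10 µM templated NTP. The filled substrate will comprise a template completely paired with two neighbouring strands. Its 3′-labelled downstream strand will begin with an extra, unpaired, 5′-phosphorylated deoxyuridine, converted to dRP by UDG alone. It will be assayed without nucleotides, with and without manganese.

**Reactions.** Initial mixtures will contain 60 nM protein and 0.5–1 nM DNA. After 30 minutes at 30°C, they will receive 100 mM fresh NaBH₄ on ice and be resolved by 20% urea-PAGE.

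**Quantification.** Release equals (5′-phosphate + adenylated + ligated)/(5′-phosphate + adenylated + ligated + remaining dRP). All three products count because pre-adenylated ligase acts without ATP. Matched protein-free lanes will correct for spontaneous loss and uncut duplex.

**Verification.** Unreduced ligation products must resist alkali, excluding direct joining onto dRP. Adducts trapped with borohydride under active conditions must shift after tag cleavage, excluding a contaminant. Ligase-dead variants will not serve as negatives because they can retain lyase activity.

**Classification.** Release from the gap without nucleotide will indicate a lyase that needs no filling. Release confined to filled DNA or nucleotide-supplemented reactions will indicate a filling-dependent lyase. Only a protein negative throughout will be reported as having no detectable activity under these conditions.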